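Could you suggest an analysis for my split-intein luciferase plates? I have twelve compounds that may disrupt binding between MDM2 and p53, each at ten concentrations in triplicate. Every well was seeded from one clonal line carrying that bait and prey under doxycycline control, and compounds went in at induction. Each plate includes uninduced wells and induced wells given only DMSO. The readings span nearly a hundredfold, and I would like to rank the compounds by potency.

Normalize to your plate controls and fit ordinary dose-response curves.

Background needs more elaborate treatment when a screen compares many protein pairs with very different expression. There, dividing by the product of the bait and prey tag-only signals can overcorrect, so one calibrates against dozens of non-interacting pairs. All your wells contain the same pair in the same clone, so there are no differences between pairs to correct.

1. On each plate, average the uninduced wells to get U and the induced DMSO wells to get D.
2. Convert each reading S to percent signal, 100 × (S − U)/(D − U).
3. Fit a four-parameter logistic curve against log concentration for each compound.
4. Rank by IC50, reporting confidence intervals and maximum inhibition. If a compound never reaches half inhibition, say so without extrapolating.

As usual, check the promising compounds for loss of viability and for interference with luciferase or splicing, since any of these can dim a well without disrupting binding.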